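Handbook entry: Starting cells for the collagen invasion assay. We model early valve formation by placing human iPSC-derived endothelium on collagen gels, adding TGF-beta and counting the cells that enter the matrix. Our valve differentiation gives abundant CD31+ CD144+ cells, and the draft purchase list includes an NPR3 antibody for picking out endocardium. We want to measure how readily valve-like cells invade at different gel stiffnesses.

The NPR3 antibody is the item to change. NPR3 marks chamber endocardium, so selecting on it would throw away valve endothelium. CD31 and CD144 alone are also insufficient, because they admit vascular cells that may invade differently.

1. Order LEPR and CLDN5 antibodies against extracellular epitopes, since the cells must stay alive. Verify the CLDN5 reagent on unfixed vascular endothelium to rule out false negatives.
2. Stain with both, plus CD144 and a viability dye. Gate living CD144+ singlets to keep existing mesenchyme off the gels.
3. Draw the LEPR and CLDN5 gates from fluorescence-minus-one tubes, so that background is not counted as signal.
4. **Seed the LEPR+ CLDN5− fraction**, which contains the endocardial cells, including valve-like ones. Give the vascular CLDN5+ cells their own gels for comparison.
5. Check identity by qPCR. Expect shared CDH5, with LEPR and TMEM108 favoring the endocardial fraction and CLDN5 and PREX2 favoring the vascular one.

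Do a small practice sort first, as support comes from a single line and protocol. Chamber cells also pass this gate, so attribute the invasion to endocardial-enriched cells.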